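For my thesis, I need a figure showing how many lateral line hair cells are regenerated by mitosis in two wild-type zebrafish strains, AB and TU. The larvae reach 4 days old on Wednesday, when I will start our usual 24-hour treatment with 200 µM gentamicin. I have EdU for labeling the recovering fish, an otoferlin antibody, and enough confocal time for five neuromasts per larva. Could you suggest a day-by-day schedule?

Put 500 µM EdU into the dishes on Wednesday, together with the gentamicin. Dying hair cells trigger regeneration while treatment is still under way, and the main burst of DNA synthesis probably comes before Thursday's rinse. If you wait until then, no length of incubation will mark precursors that have finished replicating, and both strains could look no different from uninjured fish. Set up siblings of each strain in EdU alone at the same time.

On Thursday, rinse at 24 hours and fix a subset from each dish for hair cell counts. Transfer the remaining fish to plain medium.

On Saturday, after 48 hours of recovery, fix and begin staining for EdU, otoferlin and nuclei. Score double-positive cells in the same five neuromasts and plot one mean per larva. Check that injury raises labeling before comparing strains. Also show starting hair cell numbers and net regrowth, which is Saturday's count minus Thursday's group mean.

This timing is a sensible default with little direct evidence behind it. To test it, add one dish labeled only after rinsing and another labeled throughout.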